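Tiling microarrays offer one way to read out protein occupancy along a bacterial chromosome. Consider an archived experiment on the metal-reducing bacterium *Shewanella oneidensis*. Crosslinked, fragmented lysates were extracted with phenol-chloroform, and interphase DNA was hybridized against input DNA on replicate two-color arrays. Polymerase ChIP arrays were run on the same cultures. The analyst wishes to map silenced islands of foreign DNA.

The extraction determines which fragments reach the detector, so arrays share a property of sequencing-based IPOD: bound DNA may be depleted. In *Vibrio cholerae*, acquired, AT-rich regions overlapping H-NS often form long troughs, whereas positive domains are richer in GC and metabolic genes. Selecting only high ratios can therefore give a plausible map that omits the islands of interest.

Convert the log ratios to robust z-scores, smooth them over windows suited to the probe spacing, and call runs of about a kilobase or more above the 90th percentile. Invert the scores, derive a new threshold, and call a second set. If polymerase signal has been subtracted, verify each trough in the uncorrected interphase-to-input ratios, since subtraction can produce dips at active genes. Retain reproducible domains with little polymerase and good input signal on unique probes.

Establish the silencer's sign from known silenced islands and from length-preserving permutation tests of AT content and mobile elements, performed before any composition filter. Keep both sets as candidates until binding or deletion evidence is available.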